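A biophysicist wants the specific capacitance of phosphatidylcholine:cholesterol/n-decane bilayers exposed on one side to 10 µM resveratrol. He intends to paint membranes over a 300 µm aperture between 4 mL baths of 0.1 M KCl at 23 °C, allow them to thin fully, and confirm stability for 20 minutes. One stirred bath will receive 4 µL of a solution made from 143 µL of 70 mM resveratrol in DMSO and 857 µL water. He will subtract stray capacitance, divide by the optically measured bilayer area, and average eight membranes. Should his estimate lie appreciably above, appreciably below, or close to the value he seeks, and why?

His estimate should lie close to the value he seeks.

The dose is correct. Diluting 143 µL of 70 mM stock to 1 mL gives 10 mM resveratrol in 14.3% DMSO, and adding 4 µL of that to 4 mL gives 10 µM on one side of the membrane.

DMSO can thin and permeabilize bilayers, so it is worth asking whether the vehicle could shift the capacitance. Such effects require concentrations of several percent or more, whereas this bath contains about 0.014% by volume, or 2 mM, which is hundreds of times less. DMSO also strongly prefers water to hydrocarbon, so it will not accumulate in the membrane core, whose thickness and dielectric constant set the specific capacitance. Stirring quickly disperses the small addition. The vehicle is therefore too dilute to matter.

The measurement is also sound. Full thinning and the 20-minute wait give him a settled bilayer, and subtracting stray capacitance removes the contribution of the partition and leads. Dividing by the optically measured bilayer area properly excludes the thick surrounding annulus, which occupies part of the aperture but adds very little capacitance. At roughly 0.4 to 0.6 µF/cm², typical of decane-containing films, a bilayer filling most of this aperture gives a few hundred picofarads, which is easy to measure accurately. Averaging eight membranes then reduces the scatter from differences in retained decane and from reading the area.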